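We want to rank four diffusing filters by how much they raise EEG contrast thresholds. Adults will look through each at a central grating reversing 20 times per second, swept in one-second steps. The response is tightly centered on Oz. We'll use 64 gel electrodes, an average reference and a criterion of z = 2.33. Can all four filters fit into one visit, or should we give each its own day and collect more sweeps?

Before choosing a timetable, look at what you subtract. Your signal occupies a small patch of the array, while your zero is defined by all of it. Sensors close together tend to share background fluctuations, and a mostly distant baseline can't cancel those. If the signal falls away over a shorter distance than the background does, subtracting neighbors sacrifices a little of the former to remove much of the latter.

For you, the signal is the grating response and the background is ongoing posterior activity. The whole-head average preserves both and can add neck and forehead artifacts. Faint responses will fall below criterion, similar filters may swap ranks, and one visit could look inadequate when it isn't.

Referencing to a small cluster that includes Oz can yield higher z-scores and more reliable contrast thresholds. Pilot one filter twice in a sitting. Repair bad channels and check that the map peaks compactly, then subtract the mean of Oz, O1, O2, POz and Iz. Expect the microvolts to drop. Use the single electrode with the highest mean z over the more visible half of the sweep, and compare repeatability with your original analysis. The gain isn't established across days, so if the pilot's scatter is small beside the filter differences you care about, schedule one counterbalanced visit.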